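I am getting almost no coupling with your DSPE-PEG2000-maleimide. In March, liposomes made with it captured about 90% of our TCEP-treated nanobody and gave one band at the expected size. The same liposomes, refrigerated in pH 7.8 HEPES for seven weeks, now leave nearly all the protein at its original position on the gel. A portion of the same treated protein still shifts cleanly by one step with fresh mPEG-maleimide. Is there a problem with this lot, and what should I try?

The lot is probably fine, given the 90% coupling in March. Seven weeks at pH 7.8 has most likely hydrolysed the maleimide, even in the fridge, and your mPEG control shows the nanobody is still reactive.

Make fresh liposomes at pH 6.5 and couple the same day at pH 6.5 to 7.0. To rescue the old batch, insert 1 to 2 mol% fresh DSPE-PEG-maleimide from micelles, typically for 30 minutes at 60 °C if the cargo tolerates it, then cool and couple immediately.

If that fails, test the lipid stock directly on reduced nanobody at tenfold excess, looking for a shift of roughly 3 kDa. No shift implicates the stock, so send us the lot number and storage details. Keep the lipid dry at −20 °C, and store liposomes after conjugation.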